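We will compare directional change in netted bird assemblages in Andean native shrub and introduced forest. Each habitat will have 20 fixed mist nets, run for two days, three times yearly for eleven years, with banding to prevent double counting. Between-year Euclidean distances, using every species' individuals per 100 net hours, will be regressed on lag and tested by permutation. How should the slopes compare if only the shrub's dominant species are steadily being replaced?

Imagine we got the wrong slopes despite perfect netting and banding. What could have slipped through? One candidate is the erratic capture of rare species, so let's size it up. Euclidean distance squares absolute differences. With equal effort, we can work in counts: thirty rare species averaging one bird a year contribute roughly 60 to the squared distance through sampling noise. One dominant falling from 50 birds to 10, with its replacement doing the reverse, contributes 3,200. Rare species would need large, flock-sized fluctuations to compete, and undirected noise mainly raises the baseline distance without producing a trend.

Our fixed protocol would also miss a gradual change in catchability, such as the introduced forest growing above the nets. That could give the forest a slope, but to rival the shrub it would have to shift common species' captures by tens of birds each. Nothing given suggests that, and brief, infrequent sessions limit net shyness.

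We should therefore expect a clearly positive, steeper slope in the shrub and a slope near zero in the forest. Replacement of dominants is what this distance detects best. We should permute whole years, since pairwise distances share data, and test the slope difference directly.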